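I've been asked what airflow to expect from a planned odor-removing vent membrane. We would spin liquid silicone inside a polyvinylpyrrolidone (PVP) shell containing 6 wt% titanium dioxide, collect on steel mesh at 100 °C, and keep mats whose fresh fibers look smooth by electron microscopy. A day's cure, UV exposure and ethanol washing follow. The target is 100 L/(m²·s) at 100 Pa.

My forecast would rest on an inspection made with several steps still to go. Such a test passes everything that fails later, so it flatters the outcome. Pseudomonas colonies that clear milk agar get counted as self-sufficient protein digesters in this way, although some lack a second enzyme needed to grow on that protein alone.

Our smooth fibers show that the shell holds its shape. Airflow also requires the silicone to stand alone once the shell dissolves, so I could promise a vent and deliver a seal.

With ZnO in the shell, normal-looking fibers can wash down to a nearly airtight film that retains only about 1 wt% oxide, possibly because the particles hinder curing. For titania this is only a suspicion, but I won't predict that we'll meet the target. I'll measure airflow and look for fusion on washed pilots, beside several particle-free mats.

I'll also try the order that works for ZnO: spin without particles, cure for 24 hours at 100 °C, rinse three times in ethanol, then graft from isopropanol under 365 nm light at 5 mW/cm² for two hours. If it transfers to titania, those mats should breathe much like the controls.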